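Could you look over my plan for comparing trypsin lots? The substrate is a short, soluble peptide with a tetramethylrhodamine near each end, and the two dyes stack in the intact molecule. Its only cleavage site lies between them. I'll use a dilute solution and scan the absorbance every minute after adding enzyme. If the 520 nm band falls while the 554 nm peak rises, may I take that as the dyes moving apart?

Yes, you may. The time to distrust that reading is when dyes remain able to touch in both states, because stacking then depends on their alignment too. In a detergent-solubilized KcsA variant with a heavily rhodamine-labeled inner gate, for example, dimer absorbance increases even as acid drives the sites apart. Such cases need structural evidence for direction, or homo-FRET anisotropy backed by sparse-label and lifetime controls.

Your enzyme, however, cuts the only link between the dyes. Each leaves on its own fragment, and in dilute solution the fragments diffuse out of reach. Losing the dimer band therefore does mean separation, and you need no polarization measurements.

Record the intact substrate first, subtract the buffer blank from every scan, and follow the loss of absorbance at 520 nm. Include a cuvette without enzyme for the baseline and a complete digest for the endpoint. Keep substrate concentration, amount of enzyme, buffer and temperature the same throughout, and rank the lots by their initial rates.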